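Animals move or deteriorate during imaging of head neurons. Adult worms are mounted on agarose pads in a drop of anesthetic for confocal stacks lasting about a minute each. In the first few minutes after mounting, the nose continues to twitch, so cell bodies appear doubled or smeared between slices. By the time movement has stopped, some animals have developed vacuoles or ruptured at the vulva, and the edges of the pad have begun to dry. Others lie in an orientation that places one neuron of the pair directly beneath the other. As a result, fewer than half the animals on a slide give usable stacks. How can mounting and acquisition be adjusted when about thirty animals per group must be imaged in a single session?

Anesthetize the animals before mounting, and mount only as many as can be imaged in about 15 minutes. At present, the drug is taking effect while the pad dries and compresses them. Place eight to ten young adults in 5 mM levamisole in M9 in a covered dish for about ten minutes, until the noses stop, then transfer them to a fresh pad. Start the next batch partway through each slide so that exposure stays consistent. If you use azide, replace it, since it stresses neurons and can cause vacuoles.

Rupture usually reflects pressure or drying. Use a thick 3 to 5% agarose pad made in buffer with anesthetic, support the coverslip on spacers or dabs of grease, and seal the edges with VALAP. Look at the animals before mounting to separate the causes: damage in the dish calls for less drug or a shorter soak, while damage only on the slide points to the mount. If twitching persists, use 0.1 µm polystyrene beads on a 10% pad, which holds worms by friction and also works without drug when neuronal activity matters.

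Worms naturally lie on their sides, which stacks bilateral pairs. Before adding the coverslip, wick away excess liquid and roll them with an eyelash, as even a partial roll separates the cells. Grooved pads cast on a vinyl record help hold that angle. If either neuron will do, decide beforehand to measure only the nearer one, because the deeper one appears dimmer.

Aim for stacks of 10 to 20 seconds by cropping to the neurons, limiting the z range, scanning bidirectionally and dropping averaging. A spinning disk or resonant scanner is better still. Mark positions at low magnification first. Registration can correct small shifts between slices, but not a bending nose.

Plan on four or five slides per group, alternating groups through the session. Record time since mounting and exclude damaged animals by the same criteria throughout.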